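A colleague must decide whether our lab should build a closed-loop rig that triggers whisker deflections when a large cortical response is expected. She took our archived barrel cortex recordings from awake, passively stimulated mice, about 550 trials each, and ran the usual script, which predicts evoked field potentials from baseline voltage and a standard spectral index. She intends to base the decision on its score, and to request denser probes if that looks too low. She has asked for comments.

Refit the index's frequency band before deciding anything. The script divides 1–5 Hz power by 1–50 Hz power, a convention from anesthetized cortex. In awake recordings, tuning can raise explained variance by about half, so the present score could sink a workable project. Denser probes are unlikely to beat one layer 4 site.

For every recording, hold back 30% of trials. Recompute the ratio over two prestimulus seconds, crossing several lower cutoffs from 1 Hz with upper cutoffs from 5 to at least 40 Hz. Retain baseline voltage, defined as the last 10 ms average minus the average 1000–200 ms before onset, and exclude filters that look ahead.

For each candidate, retrain the prediction of two principal component weights from the response's first 25 ms, with onset voltage removed. Select by five-fold cross-validation among training trials, and judge feasibility on held-back variance explained, quoted with its band.

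Few animals underpin this advice, so look for improvement beyond two resampling standard errors and no skill on shuffled trials. If the rig needs a shorter window, tune again.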